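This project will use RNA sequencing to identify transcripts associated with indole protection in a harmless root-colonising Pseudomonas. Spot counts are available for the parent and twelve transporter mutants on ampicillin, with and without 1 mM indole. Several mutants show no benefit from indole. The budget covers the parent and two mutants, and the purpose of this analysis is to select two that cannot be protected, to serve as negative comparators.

Selection will follow an indole titration of each candidate. A mutant unprotected at 1 mM may respond at a lower or higher concentration, and sequencing it as a negative comparator would confuse altered dose sensitivity with a missing response. Because evidence for shifts is qualitative and mainly concerns P. aeruginosa with ampicillin, we will assume no direction.

We will set ampicillin separately for each strain to give strong, comparable inhibition. That dose and an antibiotic-free control will be crossed with 0, 0.1, 0.25, 0.5 and 1 mM indole, separately enclosed and counted at 24 hours. Unprotected candidates will also receive 0.05 mM, 2 mM if tolerated, and neighbouring ampicillin doses.

The endpoint will be log10[N(a,i)/N(0,i)] − log10[N(a,0)/N(0,0)], where N is the viable count, a is ampicillin and i is indole. Empty spots will set detection limits, inhibitory indole doses will be flagged, and irregular survivors will be regrown without either compound and retested.

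Reproducible protection at any dose will disqualify a candidate. Only mutants with flat curves and protection restored by complementation will qualify. If none does, we will revise the comparison before sequencing.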